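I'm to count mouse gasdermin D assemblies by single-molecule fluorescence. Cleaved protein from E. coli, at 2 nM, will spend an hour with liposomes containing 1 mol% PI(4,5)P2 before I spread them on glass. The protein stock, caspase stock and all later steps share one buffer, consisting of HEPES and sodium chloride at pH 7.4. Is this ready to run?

The obvious worry is poor binding to neutral membranes, but PI(4,5)P2 supplies the negative charge.

What about having so little protein? Any protective additive would vastly outnumber it, and at such odds a feeble side reaction can take over. With nanomolar gasdermin D, 1 mM DTT, TCEP or 2-mercaptoethanol can deplete the bound spots, making good protein look inactive. Labs differ on this, so with any of those present I'd check counts with and without it.

But the reductant has to come from somewhere. My buffer has none, and both stocks are in that same buffer, so nothing carries over. I'll run the plan as written, counting spots per area and then fitting their brightness for size.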